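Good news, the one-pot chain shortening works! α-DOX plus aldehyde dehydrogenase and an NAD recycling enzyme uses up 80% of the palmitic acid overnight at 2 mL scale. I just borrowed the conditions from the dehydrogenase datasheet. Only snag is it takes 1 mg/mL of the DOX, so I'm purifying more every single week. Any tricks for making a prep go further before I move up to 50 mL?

Those borrowed conditions may be handicapping the DOX, so I'd try these at 0.2 mg/mL against your current recipe.

1. Check the buffer, since phosphate, HEPES, MOPS and PIPES can strongly inhibit some α-dioxygenases. If you're using one, try Tris-HCl at the same pH. Compare product yields too, as Tris can trap aldehydes.
2. Leave out any DTT or mercaptoethanol. Dehydrogenase recipes often include them, and they can inhibit heme enzymes. Check that the dehydrogenase copes.
3. Try pH 7.5 with 0.1 to 0.5% Triton X-100 to disperse the palmitate.
4. Add the DOX in three or four portions, since it inactivates during turnover, and include catalase if you recycle with an NADH oxidase.
5. Preincubate with equimolar hemin if the Soret band is weak.

You could also skip purification by freezing single-use aliquots of clarified lysate, checking for fatty alcohol by-products. Run the 50 mL reaction in a shaken 500 mL flask so that oxygen keeps up.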